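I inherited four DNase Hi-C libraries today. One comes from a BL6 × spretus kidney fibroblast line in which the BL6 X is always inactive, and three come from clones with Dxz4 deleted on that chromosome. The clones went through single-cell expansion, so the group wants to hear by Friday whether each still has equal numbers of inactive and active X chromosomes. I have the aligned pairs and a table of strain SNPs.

My first instinct is to treat every read as coverage, but that overcounts the inactive X (Xi). The surplus sits in intrachromosomal pairs, possibly because folding affects their recovery. Scaling to the parent won't rescue me, since a deletion that refolds the Xi may enlarge the surplus.

So I need interchromosomal pairs alone. I'll remove duplicates, require MAPQ 30 or better on both sides, and drop pairs linking the two Xs. A mate on another chromosome tells me nothing about allele, so every end I count needs its own SNP.

Next I'll plot BL6/spretus for each autosome and set aside obvious outliers, even in the parent. My answer for each library is BL6/spretus on X divided by summed BL6 over summed spretus counts on the remaining autosomes. Balance gives about 1 and an extra Xi about 2, with the normalized autosomal spread as my yardstick.

I can't promise to detect a small subpopulation, because that sensitivity is untested. I'll also request X-paint FISH, since two of each X would still give 1.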